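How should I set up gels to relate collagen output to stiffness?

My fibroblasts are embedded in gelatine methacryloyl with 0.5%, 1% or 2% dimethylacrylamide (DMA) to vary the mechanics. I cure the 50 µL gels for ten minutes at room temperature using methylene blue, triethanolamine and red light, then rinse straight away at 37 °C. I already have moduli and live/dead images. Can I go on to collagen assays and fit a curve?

**Best answer:** Change the preparation first, or your curve may confuse stiffness with DMA injury. Brief curing can leave most DMA free, and warm cells are especially vulnerable however quickly you start rinsing.

Illuminate at 4 °C and stay there for two ten-minute washes of 3 mL per gel. Renew the medium before warming. The evidence is narrow, so verify next-day viability at each DMA level.

Hold chilling time constant and remeasure your moduli before fitting, because cooling beforehand makes some gelatine methacryloyl gels stiffer.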